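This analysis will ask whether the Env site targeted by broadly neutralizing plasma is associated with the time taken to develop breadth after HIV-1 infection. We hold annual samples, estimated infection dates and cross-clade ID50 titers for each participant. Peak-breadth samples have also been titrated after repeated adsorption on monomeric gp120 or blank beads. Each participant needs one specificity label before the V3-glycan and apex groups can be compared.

Labels will rest on direct tests of each site. Sorting participants by adsorption could remove about half of the true V3-glycan group, because N332-dependent neutralization often survives exposure to monomer. Placing those people in the apex group would distort the timing comparison.

Every plasma, however well it was depleted, will therefore be titrated against single and double N332-supersite glycan knockouts. Double knockouts catch antibodies that can use an adjacent glycan. Dependence will require a parent-to-mutant ID50 ratio above two in more than three backgrounds, preferably from different subtypes. Failed adsorption will not overrule that finding.

Apex positions 160, 166, 169 and 171 will be tested in parallel. We will assign the dominant site from the median titer loss and the fraction of viruses affected, keeping mixed and undefined categories. Labels will be fixed before times to breadth are compared.

Poor depletion of N332 responses is not seen in every laboratory. We will cross-tabulate adsorption against knockout results and report how many of our participants adsorption alone would have misplaced.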